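Early markers overpromise when later steps can fail independently. B cells carrying a shortened receptor for the immune messenger IL-13 still phosphorylate the relay protein STAT6, but induce later genes weakly. Their initial signal overstates their response.

Similarly, prostate glands in mice overexpressing MYC can lose their muscle covering while remaining non-invasive. Diagnosing carcinoma from that loss alone counts lesions that have yet to enter the surrounding tissue. Both readings skip a necessary step.

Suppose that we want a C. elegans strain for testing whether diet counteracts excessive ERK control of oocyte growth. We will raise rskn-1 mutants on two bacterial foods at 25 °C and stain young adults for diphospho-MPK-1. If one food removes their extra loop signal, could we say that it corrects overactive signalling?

Here too, a marker is standing in for an outcome.

| Marker | Outcome assumed |
|---|---|
| Phospho-STAT6 | B-cell response |
| Muscle loss | Invasion |
| Loop diphospho-MPK-1 | Excess ERK output |

We could claim to have cured an excess that never existed.

Learn the specific fact: despite its loop signal, rskn-1 loss suppresses activated Ras and enhances weak mpk-1, so it behaves like reduced signalling. Substituting lip-1 is unsafe, because labs disagree about its direction. Check any candidate in both sensitized backgrounds at 20 and 25 °C. For the diet test, use activated let-60 Ras animals, measure oocyte size, and score early pachytene, where precocious activation is linked to their small oocytes.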